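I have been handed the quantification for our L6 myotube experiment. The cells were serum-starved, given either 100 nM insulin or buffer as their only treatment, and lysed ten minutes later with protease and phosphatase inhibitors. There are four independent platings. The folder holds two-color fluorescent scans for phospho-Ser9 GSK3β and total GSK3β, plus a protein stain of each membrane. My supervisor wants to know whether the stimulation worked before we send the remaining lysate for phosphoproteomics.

My first thought is to divide phospho-Ser9 by total GSK3β. Before I do, is there any reason the treatment would move the denominator?

There would be with a long CHIR99021 exposure. That inhibitor can deplete GSK3β protein, for instance in SH-SY5Y cells after 24 hours at 10 µM. The ratio can then go up while the amount of phosphorylated protein stays put. For such samples I would let total GSK3β differ from vehicle, normalize each band to an independent loading control, and judge the treatment by β-catenin.

These myotubes saw only insulin, and only for ten minutes. Insulin activates Akt, which phosphorylates Ser9 on kinase already present, and I have no reason to expect an appreciable change in abundance that quickly. Ser9 phosphorylation is also the very event I want to detect. The standard ratio is the right measure, so I will proceed as follows.

First, I will look over the protein stains for bubbles and uneven transfer, and confirm that neither fluorescent channel is saturated.

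Second, I will measure the GSK3β band in both channels and subtract local background, taking care to exclude the slightly larger GSK3α if an antibody detects it.

Third, I will check that total GSK3β tracks the protein stain. An odd lane will send me back to look at loading and sample handling.

Fourth, I will calculate phospho-Ser9/total for every lane. Fold stimulation is that ratio with insulin divided by the ratio in the buffer control from the same plating and membrane.

Fifth, I will plot all four fold changes and summarize their logarithms with a mean and confidence interval, counting each plating once.

Finally, I will release the pairs whose increase exceeds our normal variation between unstimulated wells. I can describe that increase as greater Ser9 phosphorylation, and I need no extra blot to make the call.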